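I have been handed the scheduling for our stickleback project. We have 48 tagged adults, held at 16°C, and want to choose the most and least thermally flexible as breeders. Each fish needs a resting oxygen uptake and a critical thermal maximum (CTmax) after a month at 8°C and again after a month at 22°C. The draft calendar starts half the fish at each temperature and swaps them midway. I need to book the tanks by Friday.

The swap assumes that a month erases either temperature equally well, and I doubt that. Warm acclimation plus a warm CTmax trial can leave CTmax about a degree high, and metabolism low, after a month in the cold. Earlier cold seems to leave warm readings alone. My warm starters would look less flexible in tolerance and more flexible in metabolism, so I could end up choosing breeders by their schedule. Averaging the orders would still leave half the bias.

Since ranking is the goal, I will start every candidate at 8°C and follow with four weeks at 22°C, always doing respirometry before CTmax. Extra fish kept at constant temperature and tested on both dates will reveal time and retesting effects.

If tank space forces a swap, the warm-to-cold leg gets six to eight weeks. I would then fit `trait ~ temperature * order + log(mass) + sex + (1 | fish)`, logging oxygen uptake, contrast the orders at each temperature, and rank within orders.

The evidence is from killifish alone, and these precautions are untested. Running spare sticklebacks warm first would let me check for a gap at 8°C.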